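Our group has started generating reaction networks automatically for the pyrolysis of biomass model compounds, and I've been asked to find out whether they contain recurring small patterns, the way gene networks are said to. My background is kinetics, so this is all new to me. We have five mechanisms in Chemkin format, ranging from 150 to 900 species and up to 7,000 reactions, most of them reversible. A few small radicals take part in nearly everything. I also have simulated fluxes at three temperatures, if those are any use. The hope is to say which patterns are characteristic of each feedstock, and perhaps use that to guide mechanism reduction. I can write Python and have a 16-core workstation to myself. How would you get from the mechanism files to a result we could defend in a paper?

I'd build flux-filtered species graphs, count their three-node patterns, and compare against randomized graphs. Your fluxes are valuable because the unfiltered networks largely reflect the generator's rules.

Convert the files with Cantera's ck2yaml. Link reactants to products by carbon flux, integrated to the same conversion for each feedstock, with net flux setting direction. This handles reversibility and removes H and OH as hubs. Run with and without remaining hubs such as methyl. Keep edges carrying 95% of the flux, repeating at 90% and 99%, for each temperature.

Count the 13 connected triads with python-igraph and compare with 1,000 degree-preserving rewirings, an easy job on your workstation. Do this with four seeds, since successive rewirings can be so correlated that significance changes between runs. If the null histograms disagree, increase the swaps before and between samples, and report verdicts that still vary as unresolved. State that you tested counts, since many motif programs test each triad's share of the total, which can give a different verdict. Take p-values directly from the rewired counts, correct for multiple testing and compare normalized z-score profiles, since raw scores grow with network size. If co-reactants matter, use a bipartite species and reaction graph instead.

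Reviewers will object that rewiring creates impossible chemistry, so also compare against size-matched random subsets of each mechanism's real reactions, and trace enriched patterns back to reaction families. Use identical generator settings across feedstocks, and regenerate one at a different tolerance. Call a pattern characteristic only if it survives these checks. With one mechanism per feedstock, the comparison remains descriptive.

For reduction, use DRGEP with sensitivity analysis as the baseline, since enrichment doesn't imply kinetic importance. Then test whether protecting motif reactions improves predicted yields at equal mechanism size. Take the 150-species case through everything first, while you can still check pathways by eye.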